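Dear student,

Anyone training honeybees might suppose that equal responses mean equal learning. But bees taught a blend can put out their tongues to every ingredient, although they remember some better than others. Concentrated odours probably push even weak memories over the threshold, and diluting them can expose the difference.

Sensor chemists have a related difficulty. They detect molecules lodging in a thin film by the fall in a probe's current. Some probes keep delivering current regardless, probably because they escape repulsion and pass electrons across longer gaps. A more easily obstructed probe reveals the binding. In both fields, an undemanding test seems to flatten real differences. That brings me to your plan.

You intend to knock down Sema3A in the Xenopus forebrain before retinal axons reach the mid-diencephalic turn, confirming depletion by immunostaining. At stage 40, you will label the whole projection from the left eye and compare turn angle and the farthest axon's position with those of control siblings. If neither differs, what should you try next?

Notice how little has to go right for those measurements to look normal. Where a small part can produce the whole response, losing the rest may change nothing you record. A few well-guided axons, like a faint memory or an unhindered probe, could hold your readings at their usual values. You might decide that Sema3A is redundant and embark on double knockdowns needlessly.

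You have no odour to dilute or probe to exchange, so your remedy is to measure something else in the same images. Loss of guidance cues can leave many axons stopped at the turn while the others finish normally. I only suspect that of your knockdown, but you can check. Blind the lateral views, find the turn from control landmarks, and divide the greatest width beyond it by the width across it. Do this for every well-filled brain, expecting siblings near 1. If the ratio falls, look for axon endings gathered at the turn. Should they be scattered along the tract, examine a later stage to test for slow growth.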